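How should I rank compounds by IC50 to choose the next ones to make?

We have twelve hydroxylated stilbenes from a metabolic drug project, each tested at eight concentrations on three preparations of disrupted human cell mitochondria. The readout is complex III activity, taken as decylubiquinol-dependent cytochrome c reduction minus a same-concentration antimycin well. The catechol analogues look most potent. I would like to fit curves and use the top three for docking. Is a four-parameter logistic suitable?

Best answer: It may be, but first confirm that the curves describe inhibition. Catechols are redox-active and can accelerate cytochrome c reduction in the antimycin wells. That reaction competes with the enzyme for substrates, so it may not cancel between paired wells. You could end up ranking and docking your best electron carriers.

For each analogue, overlay the initial total rate (T), the antimycin rate (B) and S = T − B against concentration, without normalizing. Estimate changes from each preparation's vehicle with confidence intervals, then sort the compounds using ΔS = ΔT − ΔB:

- If T drops, B is flat and enzyme-free controls are clean, fit S normally.
- If B increases and T holds, withhold the IC50, because inhibition is undemonstrated.
- If both move, or ΔT is too uncertain, mark the potency as unresolved.

Test any analogue that raises B without mitochondria, on each substrate and on both, although this can miss a bypass requiring mitochondrial material. Then check your leads and the doubtful compounds by oxygen consumption before choosing three. An interfering compound may still be a real inhibitor.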